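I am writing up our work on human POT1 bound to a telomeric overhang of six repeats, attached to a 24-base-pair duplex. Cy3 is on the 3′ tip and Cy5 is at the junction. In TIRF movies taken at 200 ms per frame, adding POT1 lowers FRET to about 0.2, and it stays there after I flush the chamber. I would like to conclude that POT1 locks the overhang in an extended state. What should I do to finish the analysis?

A tip can come close to the duplex without coming close to your acceptor, so a steady 0.2 leaves looping open. With a Förster radius near 5.4 nm, just 2 nm makes the difference between efficiencies of 0.4 and 0.9.

Your priority is to make two more constructs, with Cy5 roughly four and eight base pairs inside the duplex and Cy3 unchanged. Run all three identically, each with bare DNA and bound baselines. The deepest label will not necessarily show the most.

Shorten your frames to 100 ms or less and read hundreds of traces individually, since spikes may be brief and confined to a minority. Report the dynamic fraction, compare those traces across placements, and use the widest reproducible range for kinetics. Confirm that spikes persist after flushing, do not depend on POT1 concentration, and come from complexes that resist competitor DNA.

The evidence for this effect is limited, and your construct may stay quiet. For now, write that you detected no close tip-to-junction approach at 200 ms resolution.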